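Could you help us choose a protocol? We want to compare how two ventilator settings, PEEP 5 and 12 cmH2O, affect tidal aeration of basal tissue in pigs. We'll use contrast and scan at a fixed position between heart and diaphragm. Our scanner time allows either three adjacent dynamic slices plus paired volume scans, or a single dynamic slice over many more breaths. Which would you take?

Think first about whether each frame contains the same piece of the animal. If a sample shifts through uneven surroundings, the result leans towards whatever comes into view, however often you repeat it. Long plankton surveys can miss regional warming altogether, probably because shipping routes creep into cooler water.

For you, the shift is the lung's caudal movement with each inspiration. What it brings is a matter of pig anatomy: density just above the diaphragm can increase by about 3 HU/mm towards the hila. Denser lung enters the plane and cancels part of the fall, so a single slice gives a conservative value. If movement differs between your settings, so will the hidden amount, and you could mistake that for a difference in aeration.

Take the first protocol, which also lets you check a gradient that labs haven't found consistently. Acquire the three slices simultaneously while ventilating, mask large vessels and bronchi, and regress inspiratory density on cranial position for g. Deformably register the volumes for caudal displacement d, separately at each PEEP. Compare the settings using observed change − g × d. Since that correction hasn't been directly validated, see whether it matches the gap between tracked and fixed-plane changes in your volumes.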